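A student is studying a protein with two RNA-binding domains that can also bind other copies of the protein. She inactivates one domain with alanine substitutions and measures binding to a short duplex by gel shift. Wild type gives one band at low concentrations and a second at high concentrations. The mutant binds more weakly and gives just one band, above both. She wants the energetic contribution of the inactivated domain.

Does one band establish one protein per RNA?

No. Disabling a domain can weaken binding yet apparently promote multimerization, giving one larger, slower complex.

What should she measure next?

She should size both proteins' complexes by gel filtration at three or more protein concentrations spanning each binding transition. Steady size suggests a defined complex, whereas growth suggests multimers.

When does RT ln[Kd(mutant)/Kd(wild type)] give the domain's contribution?

It does so only when stoichiometries match. Otherwise, it mixes lost contacts with changed assembly, so she should report apparent Kd values alongside sizes.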